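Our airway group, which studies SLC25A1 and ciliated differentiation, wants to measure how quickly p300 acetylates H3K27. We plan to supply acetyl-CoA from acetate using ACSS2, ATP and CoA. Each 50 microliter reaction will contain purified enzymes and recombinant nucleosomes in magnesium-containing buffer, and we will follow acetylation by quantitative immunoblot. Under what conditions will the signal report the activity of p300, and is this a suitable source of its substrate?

Start from how the signal arises. ACSS2 converts acetate, CoA and ATP into acetyl-CoA, AMP and pyrophosphate. Then p300 transfers the acetyl group to histone and releases CoA. At fixed nucleosome concentration, its initial rate is approximately v = Vmax × A / (Km + A), where A is the acetyl-CoA concentration. With A at ten times Km, the rate is about 91% of maximum and depends little on supply.

The source of acetyl-CoA does matter for ciliated differentiation of primary human airway basal cells after SLC25A1 knockdown. There, ACSS2 with acetate aggravates the defect despite ACSS2 raising total acetyl-CoA, and partial rescue comes from SLC13A5 with citrate.

Your reaction, however, consists of purified components in one mixed volume. It has no compartments and no differentiation to disturb, so whatever explains the cellular effect, A is simply the concentration available to p300.

Preincubate the ACSS2 mixture to build up acetyl-CoA, start with p300, and sample during the linear phase. Include a reaction without p300, confirm that doubling ACSS2 leaves the rate unchanged, and use acetate as planned.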